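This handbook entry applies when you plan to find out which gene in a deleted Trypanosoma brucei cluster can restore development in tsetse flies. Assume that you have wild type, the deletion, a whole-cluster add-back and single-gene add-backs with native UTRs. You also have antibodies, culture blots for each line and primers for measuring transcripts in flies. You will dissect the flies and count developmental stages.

The blots come from culture, but development is scored in the insect. In Leishmania major, an add-back can show normal culture protein and make transcript in its vector without detectable protein there. Whether T. brucei does this is not established, so check before interpreting a failed rescue.

1. Collect parasites from the fly tissue and day used for scoring, since that is where expression matters.
2. Stain all four kinds of line together. Wild type defines normal signal, and the deletion defines background.
3. Use the cluster in one piece as the rescue control, because one reassembled from separate constructs may fail to rescue.
4. Record each cell's stage, as a stage that never expresses the protein is expected to be blank.
5. Repair the assay if the controls fail.
6. If the expressing stage is plentiful but unstained, try another construct first.
7. If that stage is rare and protein is undetectable, leave sufficiency undecided, since either absence could explain the other.
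8. If protein is normal and only the whole cluster rescues, report the gene as insufficient alone.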